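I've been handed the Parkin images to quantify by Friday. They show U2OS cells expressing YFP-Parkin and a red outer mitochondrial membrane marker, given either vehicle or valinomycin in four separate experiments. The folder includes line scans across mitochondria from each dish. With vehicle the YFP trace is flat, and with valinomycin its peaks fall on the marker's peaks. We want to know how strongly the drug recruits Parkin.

Will intensity within a mitochondrial mask capture this? It fails when protein collects in puncta beside the organelle, as vesicle cargo can. That signal escapes the mask and may inflate a surrounding background ring, so I would need to measure proximity. But these scans put the recruited Parkin on the marker itself, and the controls have no neighboring peaks either.

I'll do the usual analysis, then. I'll threshold the red channel, divide background-subtracted YFP intensity inside the mask by the cytosolic value, and compare treatments using one mean per experiment.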